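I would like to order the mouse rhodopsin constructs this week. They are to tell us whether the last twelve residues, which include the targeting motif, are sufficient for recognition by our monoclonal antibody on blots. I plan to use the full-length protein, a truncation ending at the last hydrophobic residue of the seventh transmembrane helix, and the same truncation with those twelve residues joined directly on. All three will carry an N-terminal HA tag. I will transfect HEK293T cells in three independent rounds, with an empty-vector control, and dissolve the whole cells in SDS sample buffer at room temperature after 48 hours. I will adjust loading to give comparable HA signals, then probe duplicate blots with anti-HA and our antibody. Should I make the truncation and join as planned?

Cutting at the end of the seventh helix removes a good deal besides your twelve residues, including the short eighth helix and the palmitoylated cysteines. Both shortened proteins may therefore fold poorly, stay in the endoplasmic reticulum or be degraded faster, and adding back the targeting motif need not repair that. This would matter in a trafficking assay. But you are dissolving whole cells, so you collect the protein wherever it sits, and matching the HA signals allows for differences in abundance.

Could the join supply the epitope and also hide it? In an intact membrane, a peptide attached directly to a helix might lie too close to the lipid for an antibody to reach. Your antibody, though, meets the protein after SDS has dispersed the membrane and the protein has been transferred to a blot. Some helical structure may persist, but these twelve residues are largely polar and retain their natural free carboxyl end. I would expect them to be accessible, so a spacer would buy you little.

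Rhodopsin also tends to aggregate and to run as several differently glycosylated bands. Dissolving it at room temperature limits the aggregation, and the duplicate HA blot shows where each form runs, while the empty vector identifies bands belonging to the cells. The tag is at the opposite end from your changes, so it should report all three proteins fairly.

If the antibody recognizes the full-length protein, misses the truncation and recognizes the joined version, those residues are sufficient to restore recognition without the rest of the tail. It is very unlikely that the junction would create an epitope for this same monoclonal by accident. If the joined version shows HA signal but no binding, that would be less decisive, though it would suggest the epitope extends farther upstream.

I can't tell you which result you will get, but I am confident the design is a fair test. Order the three constructs as planned.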